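A neuroscientist applying S0859 would reasonably suppose that any change reflects the bicarbonate transporters that it is sold to inhibit. But a working dose can also silence GABA-A receptors, which carry much of the brain's inhibitory signalling, and the transporters get the blame.

TPPO misleads in the other direction. Meant to close a sodium-admitting channel, at high doses it raises the sodium signal in stomach cells, possibly via other channels, making its target seem irrelevant. Either way, two actions are read as one.

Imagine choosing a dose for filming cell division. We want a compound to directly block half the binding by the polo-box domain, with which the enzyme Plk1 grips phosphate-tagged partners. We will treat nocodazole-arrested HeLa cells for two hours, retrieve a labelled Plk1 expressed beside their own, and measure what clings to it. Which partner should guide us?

Here too, one number could conceal a second action, since partners also let go when their phosphate tags disappear. BubR1, tagged by the enzyme Cdk1, can lose a third to over half of its binding without being displaced, even with the phosphatase inhibitor okadaic acid added. Inhibiting Plk1 probably weakens Cdk1. We would overrate the compound and choose too low a dose.

Laboratories report mixed results, so check with a mutant Plk1 verified to grip normally tagged peptides while resisting the compound. Its losses expose effects other than direct blockade. Set the dose using phosphorylated PBIP1/CENP-U, which Plk1 tags itself. Look for the concentration that halves its recovery per unit of normal Plk1, while sparing both its recovery on the mutant and its phosphorylated form in the starting extract.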